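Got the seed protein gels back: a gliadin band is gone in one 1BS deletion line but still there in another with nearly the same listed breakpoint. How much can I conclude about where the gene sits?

Provisionally, the gene lies between the two breakpoints, provided the line lacking the band has the larger deletion. Listed fraction lengths are microscope estimates, so nearly identical values can hide many megabases or even be in the wrong order.

The catch is that Gli-B1 lies near the tip of 1BS, in the satellite, so any break further in should remove it. If both listed breaks are well proximal, suspect that the line keeping the band is heterozygous, mislabelled or rearranged, or that another protein comigrates. A distal piece surviving elsewhere in the genome could still give the band.

Rerun several single seeds per line on acid PAGE beside Chinese Spring and a nullisomic 1B stock, where a true 1B band will vanish. Then test both lines with a Gli-B1 PCR marker and a few flanking markers. If either keeps markers missing from a line with more of the arm, don't use its listed breakpoint as a boundary. Use half seeds so you can grow the embryos you've scored.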